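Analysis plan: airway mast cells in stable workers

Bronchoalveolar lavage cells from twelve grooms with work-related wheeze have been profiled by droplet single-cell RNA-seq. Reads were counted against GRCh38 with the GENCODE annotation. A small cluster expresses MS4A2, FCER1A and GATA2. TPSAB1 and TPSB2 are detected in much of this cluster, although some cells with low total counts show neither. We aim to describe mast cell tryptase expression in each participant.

Tryptase will be read directly from TPSAB1 and TPSB2. A marker can hide under an unrelated symbol in an imperfectly annotated genome, as horse tryptase apparently does under RET in EquCab3.0. These samples are human, however, and the expected symbols already appear in the expected cells, so no search for a mislabelled gene is needed. We will plot both genes beside MS4A2, sum mast cell counts per participant, and normalise for library size. Scattered zeros in shallowly sequenced cells will be treated as ordinary dropout.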